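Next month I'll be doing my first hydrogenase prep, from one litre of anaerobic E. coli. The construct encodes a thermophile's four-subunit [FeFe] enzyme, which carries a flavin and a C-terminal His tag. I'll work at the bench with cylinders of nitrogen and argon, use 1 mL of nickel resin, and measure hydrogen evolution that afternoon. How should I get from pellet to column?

That stretch includes lysis, where it's easy to judge a method by how much protein it frees. With any enzyme that depends on several subunits and cofactors, the chains can survive handling that the activity does not.

Detergent lysis with B-PER does this to your complex. You would collect protein, see very little hydrogen, and probably blame the construct. The cause is unsettled, with oxidation and cofactor loss still candidates alongside the detergent itself.

So sonicate, and keep the additives. Take up the pellet in 10 mL of 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, plus lysozyme and DNase I. Saturating buffers with nitrogen and flushing samples with argon is enough to recover active enzyme. With the tip submerged and the tube in ice water, alternate 5-second pulses and rests at about 20% amplitude. Three to five minutes of pulses is an untested starting point for this volume, so stop when released protein levels off. Clarify cold in sealed tubes, and load straight onto resin equilibrated without FMN.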